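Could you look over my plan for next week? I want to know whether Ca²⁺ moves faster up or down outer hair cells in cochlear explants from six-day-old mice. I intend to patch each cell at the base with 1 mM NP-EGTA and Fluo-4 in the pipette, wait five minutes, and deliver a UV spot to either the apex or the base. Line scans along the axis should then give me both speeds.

You could end up reporting slow spread and a preference for the apex that your electrode created. The pipette continually supplies fresh cage, a Ca²⁺ chelator, which probably weakens signals approaching it. Leave the cells unpatched, even though you lose known concentrations. Load NP-EGTA AM and Fluo-4 AM, each at 20 µM in DMEM with 250 µM sulfinpyrazone, for 40 minutes at 37°C. Rinse three times in L-15, then immediately flash and image at room temperature. Compare slopes of distance against half-rise time, using similarly sized responses from one batch.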